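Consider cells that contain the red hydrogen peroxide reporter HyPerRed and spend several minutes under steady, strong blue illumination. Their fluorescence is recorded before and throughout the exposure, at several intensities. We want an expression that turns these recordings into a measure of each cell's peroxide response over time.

Fluorescence relative to baseline is the product of oxidation gain, G, and the fraction of sensor left unbleached, B, so f = G × B. G cannot exceed about 2, while B keeps shrinking, faster in stronger light. Hence f can hold near 1 for roughly two minutes, depending on the setup, and then fall despite rising peroxide, with the strongest light lowest.

The insensitive C199S variant has G = 1. If it bleaches alike, imaging it at the same intensity and times measures B. Therefore G(t) = f_sensor(t)/mean[f_C199S(t)], which exceeds 1 whenever the sensor fades less than its control.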